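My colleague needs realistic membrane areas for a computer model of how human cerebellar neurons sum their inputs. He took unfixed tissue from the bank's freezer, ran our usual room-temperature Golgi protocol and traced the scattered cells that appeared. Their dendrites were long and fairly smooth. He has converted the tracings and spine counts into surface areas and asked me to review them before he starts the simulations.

These tracings would probably understate membrane area, giving the model too little capacitance and too high an input resistance. Previously frozen, unfixed brain breaks down during warm staining, so scarce cells and smooth dendrites may reflect decay.

Before simulating, he should stain remaining frozen tissue in prechilled Golgi-Cox solution, keeping 3 mm slices in a dark ice-water bath for 30 days with regular cold changes. This should reveal many more neurons and spines, although distal branches may fill less completely. Because the evidence is limited, he should compare both preparations within the same donor, region and depth, then recalculate the areas.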